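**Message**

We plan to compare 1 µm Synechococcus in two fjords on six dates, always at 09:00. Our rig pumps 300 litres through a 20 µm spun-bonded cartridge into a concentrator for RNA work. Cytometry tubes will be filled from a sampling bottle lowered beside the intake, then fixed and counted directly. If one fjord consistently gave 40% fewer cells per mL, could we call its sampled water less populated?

**Reply**

Daily division cycles would be the usual objection, but you sample both fjords at the same hour.

I also traced the sample's route, because counting after a cleanup can turn handling losses into apparent scarcity. For that to happen, the counted material must pass through the step that removes things. Your sort of cartridge can withhold around 40% of 1 µm cells, probably inside its fibrous wall, so counts from its outflow could understate the population considerably.

Your cytometry samples never enter it. They go from fjord to bottle to tube, with no filter in which cells could be left. Whatever the RNA rig recovers has no bearing on these numbers, and they need no cartridge correction. Compare the counts as usual, paired by date. If the difference holds up against the variation between dates, report lower abundance at that site and depth.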